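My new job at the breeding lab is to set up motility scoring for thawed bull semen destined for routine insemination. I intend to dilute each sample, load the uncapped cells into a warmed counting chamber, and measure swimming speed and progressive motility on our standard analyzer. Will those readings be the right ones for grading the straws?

I'd worry about the recording conditions if these sperm wore magnetic caps and were going to be steered. A static 5–10 mT field makes those swimmers about 1.6 times as fast along their paths, so they need assessing in it. Mine carry no magnetic material and are going into ordinary inseminations, which makes field-free speed the relevant measure. No magnet or multiplier is called for.

I'll keep dilution, temperature, time after thawing and analyzer settings consistent, and grade the straws directly against our usual thresholds.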